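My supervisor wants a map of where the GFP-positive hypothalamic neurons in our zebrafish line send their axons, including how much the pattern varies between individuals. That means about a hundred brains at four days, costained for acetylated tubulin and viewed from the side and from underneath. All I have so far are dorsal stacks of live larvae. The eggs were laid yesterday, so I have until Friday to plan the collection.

My habit would be to reach for paraformaldehyde, but then exposing those surfaces means picking off eyes, jaws and gills for eight hours or more. Friday's fixative decides whether I can avoid that. Larvae fixed in trichloroacetic acid (TCA) shed their brains after a short digestion, and I cannot count on that with cross-linked tissue.

So the anesthetized fish go into 2% TCA in PBST (PBS, 1% Triton X-100) for several hours on the bench. Next come PBST washes and rocking in collagenase, 1 mg/mL in PBS. I must watch the tube for those 10–20 minutes and wash the enzyme away once bodies loosen or time runs out. Then I just swirl them gently in PBST and collect brains.

I need to order anti-GFP, since native signal is not dependable after TCA. Both primaries can start at 1:1,000. Tubulin will supply my landmarks, as bright-field will be poor.

Will the hypothalamus stay attached? The evidence is only qualitative, so I will digest a handful first and inspect that region and its tracts.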